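An electrophysiologist naturally assumes that a neuron's weaker response to a second sucrose pulse means its transmitter stores have not refilled. Yet sucrose can also raise the resistance between pipette and cell, which itself shrinks the recorded current.

Similarly, a drug that destroys gene-activating cofactors can increase production of an introduced protein, possibly masking that protein's weaker binding to chromosomes. Each intervention changes something on which the measurement depends.

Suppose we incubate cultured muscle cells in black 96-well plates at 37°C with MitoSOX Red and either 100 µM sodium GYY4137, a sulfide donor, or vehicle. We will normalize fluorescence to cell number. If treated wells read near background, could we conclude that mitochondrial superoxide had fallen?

Again, the intervention touches the measuring system.

| Intervention | Signal depends on | Possible misreading |
|---|---|---|
| Sucrose | Electrical access | Poor refilling |
| Cofactor removal | Protein abundance | Unchanged binding |
| GYY4137 | Working dye | Suppressed superoxide |

Lost dye and lost superoxide would both darken the wells, so the conclusion would be premature.

On nematode plates, limited evidence shows that 100 µM sodium GYY4137 can quench 10 µM MitoSOX. In culture medium, this remains a suspicion. Test it in cell-free wells with a superoxide source, calculating (dye with donor − donor alone)/(dye with vehicle − vehicle alone). If the ratio is reliably below one, pilot treating first, washing, and staining in donor-free medium.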